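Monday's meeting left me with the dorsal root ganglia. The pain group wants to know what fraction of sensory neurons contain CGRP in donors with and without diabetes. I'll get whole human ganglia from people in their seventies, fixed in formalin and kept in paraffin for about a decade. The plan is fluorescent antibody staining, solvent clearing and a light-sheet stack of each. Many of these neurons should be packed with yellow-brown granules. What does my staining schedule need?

Those granules will glow, so I need copper sulfate, and its timing matters most. On slides I add it last, but in thick archival human tissue headed for solvent clearing, that suppresses the antibody signal. Given before staining, it largely removes the background and spares the signal. Labs get differing results, so I'll divide a spare ganglion into copper-first, copper-last and untreated pieces and image them identically. I expect copper-first to give the best contrast. If so, every ganglion gets bleach, copper, a thorough wash ending overnight, and only then antibodies.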